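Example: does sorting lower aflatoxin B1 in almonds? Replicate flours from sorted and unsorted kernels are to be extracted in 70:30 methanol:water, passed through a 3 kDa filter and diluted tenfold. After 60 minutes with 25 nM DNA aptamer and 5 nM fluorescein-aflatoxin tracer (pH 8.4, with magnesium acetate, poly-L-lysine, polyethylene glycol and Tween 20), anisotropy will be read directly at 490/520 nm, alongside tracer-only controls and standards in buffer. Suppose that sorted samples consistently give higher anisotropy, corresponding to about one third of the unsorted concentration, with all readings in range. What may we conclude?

Toxin displaces the small fluorescent tracer from the slowly tumbling aptamer, so higher anisotropy means less toxin. The question is whether anything else could separate your two groups in that direction.

Almond extracts could contribute their own optical signal, particularly from damaged kernels. However, the 3 kDa filter removes proteins and scattering particles, the extract is diluted tenfold, and most almond phenolics, like aflatoxin itself, absorb well below 490 nm. Modest absorption also affects both polarizations alike. To mimic a threefold difference, background would have to be a substantial fraction of the fluorescein signal and differ between the flours. That is unlikely, and extract wells without tracer would reveal it.

The assay ingredients could also respond to the extract. Poly-L-lysine can bind tannins and phytate, magnesium can bind organic acids, and Tween micelles can take up residual lipid or tracer. But aqueous methanol extracts little oil or phytate, the filter removes larger tannins, and pH 8.4 buffering keeps fluorescein bright. Polyethylene glycol's effect on viscosity is shared by all wells. What remains should be similar for two flours made from the same almonds.

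Finally, samples contain 7% methanol that the buffer standards lack, and the filter may retain a little toxin or release glycerol. These effects apply to both groups. Proportional losses cancel in the ratio, while a shared anisotropy offset could change its size somewhat but would not reverse the order.

You may conclude that sorting lowered aflatoxin B1 in these almonds, by roughly two thirds as estimated by this assay. Before quoting exact concentrations or claiming compliance with a limit, check spike recovery in both flours and calibrate in blank almond extract.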